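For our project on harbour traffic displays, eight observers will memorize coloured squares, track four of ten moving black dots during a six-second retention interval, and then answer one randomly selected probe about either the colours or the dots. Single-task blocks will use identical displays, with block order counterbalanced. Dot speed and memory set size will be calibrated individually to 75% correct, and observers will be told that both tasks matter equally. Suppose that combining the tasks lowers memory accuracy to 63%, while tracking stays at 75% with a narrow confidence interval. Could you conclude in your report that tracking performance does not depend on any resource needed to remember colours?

I need to work out whether unchanged tracking could occur even if the tasks shared a resource. A ceiling effect is unlikely because tracking was calibrated to 75%. Eight observers is a small sample, but the narrow interval argues against a substantial hidden average cost. Identical displays and counterbalancing take care of sensory differences and simple order effects. I can accept that tracking really held steady.

Memory, though, fell by 12 points. If the probe has two alternatives, that is about half of its margin above chance, so combining the tasks clearly costs something. Suppose both draw on one limited pool, and observers give tracking whatever it needs, leaving the remainder for colours. I would then expect exactly this result, even though tracking depends entirely on the shared pool.

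Does the instruction to value both tasks equally rule that out? I cannot assume that it controls allocation. Moving dots demand continuous attention, and a lost target is essentially unrecoverable, whereas colours can fade without the observer noticing. Tracking also comes second, so it can take resources from items already stored. The random probe gives people a reason to attempt both tasks, but does not make them share the loss evenly. Protecting tracking seems a very natural strategy here.

The memory cost could instead arise from something tracking does not rely on, such as preparing for an uncertain probe, so I have not proved sharing either. To separate these accounts, I would need to vary priority with payoffs and see whether tracking falls as memory recovers.

I would not draw the proposed conclusion, because there is a substantial risk that observers preserved tracking at the expense of memory. I would report that, under equal-priority instructions, combining the tasks impaired colour memory without measurably impairing tracking, which remains compatible with a shared resource.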